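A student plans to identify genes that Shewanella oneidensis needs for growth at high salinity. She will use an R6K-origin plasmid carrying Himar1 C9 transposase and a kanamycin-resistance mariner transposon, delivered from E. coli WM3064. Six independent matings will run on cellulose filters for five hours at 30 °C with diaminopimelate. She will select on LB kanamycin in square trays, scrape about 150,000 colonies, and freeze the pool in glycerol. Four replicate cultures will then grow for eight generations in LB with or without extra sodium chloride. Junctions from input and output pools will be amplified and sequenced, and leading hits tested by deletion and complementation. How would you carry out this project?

The screen first depends on recovering true Shewanella insertion mutants without donor cells or persistent plasmid. WM3064 supplies the Pir protein needed by the R6K origin and requires diaminopimelate, so it can donate on the supplemented filters but cannot grow on ordinary LB kanamycin. Shewanella lacks Pir, so resistant colonies should overwhelmingly reflect transposition. Five hours at 30 °C suits conjugation while limiting the expansion of siblings.

Coverage is the next consideration, since Himar1 inserts at TA sites. The genome is roughly five megabases with moderate GC content, making those sites plentiful. A pool of 150,000 colonies gives, as a rough upper estimate, one insertion every 35 bases, or a few dozen per typical gene. Even allowing for duplicates, most nonessential genes should be well represented. Genes essential on LB will be absent, which is an ordinary limit of the method.

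Generally slow mutants could be mistaken for salt-sensitive ones, but the parallel LB cultures separate these effects, and matching generations prevents slower growth in salt from distorting the comparison. Eight generations also provides useful sensitivity, because a mutant growing at half the population rate would fall roughly sixteenfold. Yeast extract supplies osmoprotectants that may favour uptake systems over synthesis pathways, but this defines the conditions under which the answer holds without invalidating it.

Insertions can also disturb downstream genes, and junction amplification can favour some sites over others. Comparing the same junctions across pools largely cancels amplification bias, while deletion and complementation test whether each leading gene really causes the phenotype.

The risk of a misleading result from these sources appears low, so the project should be carried out as planned. It is very likely to identify genes that contribute substantially to growth in high-salt LB.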